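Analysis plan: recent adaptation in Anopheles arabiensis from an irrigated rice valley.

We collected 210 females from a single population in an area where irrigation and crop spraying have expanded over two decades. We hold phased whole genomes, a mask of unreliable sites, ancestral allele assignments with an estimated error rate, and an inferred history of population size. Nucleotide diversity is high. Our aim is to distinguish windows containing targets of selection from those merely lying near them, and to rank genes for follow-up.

Rationale. Some favored alleles may not have fixed, so the choice of training classes matters most. A classifier shown only completed sweeps tends to label partial hard sweeps as linked, and seldom as soft, even when they are exactly centered. The likely reason is that one frequent haplotype among varied others also characterizes the flanks of a completed sweep. True targets would therefore drop out of our ranking.

Procedure.

1. We will define nine classes: neutral, hard, soft, partial hard, partial soft, and a linked counterpart for each sweep type. We will begin with 2,000 simulations per class under the inferred history, plus a separate test set.
2. Each region will have 11 subwindows. The selected site will lie in the central one or, for linked classes, in a random flanking one.
3. Final frequencies of partial sweeps will be uniform from 0.20 to 0.99. Soft sweeps will start at frequencies up to 0.20.
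4. Simulations will receive our missing-site masks and estimated mispolarization rate.
5. We will compute diversity, frequency-spectrum and linkage statistics, together with summaries of iHS and SAFE. We will not rely on iHS alone, because it localizes sweeps poorly.
6. We will normalize each statistic across subwindows, put related statistics in adjacent rows, and train a convolutional network.

Validation. Evidence for the benefit is mixed across laboratories, so we will also train a five-class model and compare held-out confusion matrices, keeping every sweep type and position separate. We expect to recover roughly three quarters of partial hard sweeps, with little loss on the original classes, but perhaps only half of partial soft sweeps. Some confusion with neighboring windows will remain.

Interpretation. These expectations are pooled over final frequencies, so any claim about a particular frequency will need its own simulations. Partial-sweep candidates will be examined for introgression and balancing selection before ranking.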